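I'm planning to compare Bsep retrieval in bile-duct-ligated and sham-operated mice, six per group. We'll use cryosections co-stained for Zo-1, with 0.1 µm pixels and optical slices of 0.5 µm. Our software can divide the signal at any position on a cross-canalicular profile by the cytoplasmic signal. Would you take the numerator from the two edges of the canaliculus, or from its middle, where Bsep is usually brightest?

The choice turns on whether each window holds the same kind of material every time. A thin plane through a cavity with a folded lining sometimes meets folds and sometimes nothing, so its brightness can change with no change in labelling.

In your sections the folds are microvilli, and a cut through open lumen could make a sham canaliculus look depleted. That probably accounts for the weaker discrimination of central ratios in rat liver. I suspect that they would understate the effect of ligation in mice too, although that needs checking.

Use the edges, as defined by Zo-1, and exclude the middle. Accept profiles with two resolved Zo-1 peaks within 15% of each other in height, and a valley below 20% of the lower peak. Add up Bsep in a 0.5 µm window on each peak. Divide by the combined signal in the adjoining 0.5 µm and a deeper 1 µm of cytoplasm on both sides. Set the permitted peak spacing from your own canalicular widths, and verify that shams agree and that known retrieval lowers the ratio in mice.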